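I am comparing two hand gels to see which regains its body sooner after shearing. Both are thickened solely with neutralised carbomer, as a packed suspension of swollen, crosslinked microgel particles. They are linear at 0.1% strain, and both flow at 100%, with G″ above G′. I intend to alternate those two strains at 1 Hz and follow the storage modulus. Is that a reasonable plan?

Yes, go ahead. Stopping at 100% is misleading in gels built from small-molecule fibres, which can survive initial yielding but fail to rebuild after several hundred percent. Your gels contain no such fibres. Their particles slide past one another and jam again when the shear stops.

Take a steady baseline, then alternate your two strains for three cycles, using the same timings for both products and roughened plates to limit slip. Plot 100 × G′ / initial G′ against resting time, and compare the curves, stating the conditions you used.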